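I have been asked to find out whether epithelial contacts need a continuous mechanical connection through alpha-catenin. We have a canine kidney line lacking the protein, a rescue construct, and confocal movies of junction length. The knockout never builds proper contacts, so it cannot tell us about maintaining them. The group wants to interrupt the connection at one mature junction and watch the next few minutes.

My first instinct is to insert PhoCl, since a covalent chain should be secure. But I cannot count on tension to separate it promptly. In talin, PhoCl and PhoCl2c can leave cells spread even under potentially damaging violet light. AsLOV2-Zdk2 suits this job better because it lasts about three minutes at 11 pN in darkness, yet opens under weak blue light.

1. I will find a site that tolerates insertions and make two chains, N-terminal fragment–mCherry–AsLOV2 and Zdk2–YPet–C-terminal fragment.

2. I will use V416L. This choice matters greatly, because links that reform between pulses can keep carrying force. V416L rebinds about three times more slowly than wild type. Fast-rebinding I427T is out, and I will reserve wild type for recovery experiments.

3. I will express the chains together and singly in our null line. Only the combination should restore contacts in the dark. Experience with this pair extends only to talin and desmoplakin in culture, so this check is essential. Sustained loads near 20 pN may be too much for it.

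4. I will image at 514 and 561 nm and disable the 488 nm line, which would activate the switch.

5. I will pulse one junction repeatedly at 458 nm, beginning around 3 mW/cm² with four scan iterations. If little happens, I will shorten the intervals while staying below exposures that disturb controls.

6. I will give identical light to cells carrying insensitive AsLOV2, which combines C450A, L514K, G528A, L531E and N538E. They should stay unchanged.

7. I will follow both colors for separation and compare junction length and cell area with baseline and with unlit neighbors.

A quiet junction would not prove the connection dispensable. It might matter only under load, so I would stretch the sheet and reconsider my split position before concluding anything.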